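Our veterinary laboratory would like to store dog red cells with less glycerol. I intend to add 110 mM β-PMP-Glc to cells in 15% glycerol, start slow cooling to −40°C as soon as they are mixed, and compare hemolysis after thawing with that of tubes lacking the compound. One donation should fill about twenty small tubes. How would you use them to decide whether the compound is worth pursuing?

Split the donation into triplicates with and without additive, and freeze them immediately, after 10 minutes on ice or after 10 minutes at room temperature. Immediate freezing alone could make you reject a useful compound. In human red cells, this formulation needs 5–10 warm minutes to raise survival from roughly a third to about half, and cold or skipped incubation removes the benefit. The window for dogs is not established.

If warmth widens the advantage over matched controls, adopt it. If the advantage is equal throughout, keep your handling. If nothing beats its control, try higher and lower doses.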